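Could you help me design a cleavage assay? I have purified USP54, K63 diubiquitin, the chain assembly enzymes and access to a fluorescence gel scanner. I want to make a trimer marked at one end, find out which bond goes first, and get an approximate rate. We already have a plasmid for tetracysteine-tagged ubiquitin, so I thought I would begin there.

Leave that plasmid aside and use a single cysteine labeled with TAMRA–maleimide. The tetracysteine route relies on FlAsH, which impairs USP54. Your enzyme would look sluggish, and the natural response of adding more would bury the artifact.

**Make the trimer.** Replace ubiquitin's final glycine with a short tail bearing one cysteine, so it can serve only as the proximal unit. Mix a tenfold excess of this acceptor with 180 µM diubiquitin, E1, UBE2N/UBE2V1 and Mg-ATP. Hold at 37 °C until the dimer is consumed, then isolate the product by cation exchange.

**Attach the dye.** Allow 1.1 equivalents of TAMRA–maleimide to react for an hour at room temperature in PBS containing 1 mM TCEP. Stop with 5 mM DTT, and clear leftover dye by dialysis followed by size exclusion.

**Validate before optimizing.** Find your working enzyme level on unlabeled trimer, beginning with 300 nM USP54 and 3 µM chains in PBS with 5 mM DTT at room temperature. Run the fluorescent trimer alongside it under the same conditions, judging both by Coomassie. This is your evidence that the new label is harmless. Should it slow cleavage, undyed tagged chains will test the tail, and unlabeled chains spiked with dye will test the fluorophore.

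**Identify the bond.** Take samples between 1 and 60 minutes, making sure some show little conversion. Resolve them on a 4–12% Bis-Tris gel, and scan before staining. Early fluorescent monomer with nonfluorescent dimer means cleavage next to the proximal ubiquitin, as expected for USP54. Early fluorescent dimer would mean a distal cut. Dimer will build up because it is cut more slowly.

**Extract the rate.** Fit the surviving fraction of trimer to exp(−k_obs·t), and describe k_obs as an apparent rate.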